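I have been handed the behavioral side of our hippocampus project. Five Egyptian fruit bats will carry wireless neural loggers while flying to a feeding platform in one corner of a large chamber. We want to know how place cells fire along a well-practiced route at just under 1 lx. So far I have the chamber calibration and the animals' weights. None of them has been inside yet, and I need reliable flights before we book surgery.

My instinct is to practice at recording brightness, but that could leave me with no trained bats. This species can use a familiar location in near darkness yet struggle to learn it there, probably because learning relies on sight.

I will therefore teach the platform at about 28 lx until each bat succeeds on 80% of flights two days running. Then I will lower the lights, keep the layout identical, and require that score again before booking surgery. Evidence for this is limited, so each bat's dim scores will be my check.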